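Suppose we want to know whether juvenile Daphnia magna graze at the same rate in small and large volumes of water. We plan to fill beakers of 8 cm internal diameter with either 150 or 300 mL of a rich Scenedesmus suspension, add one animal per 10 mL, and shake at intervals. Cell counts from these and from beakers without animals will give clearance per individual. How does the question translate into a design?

Begin with how the counts arise. Algae grow at rate k, while N animals each clear a volume F per unit time from a total volume V. From a common starting density S, the grazer-free density after time t is C = S exp(kt), and the grazed density is G = S exp(kt − NFt/V). Dividing and taking logarithms gives

F = V ln(C/G)/(Nt).

Algal growth cancels, but anything that changes the animals' feeding stays in F. Vessel shape does so. At equal volume, these animals swim more slowly and clear less in tall, narrow water, even with matching oxygen and grazer-free densities. A few centimetres of extra depth lowers clearance, while extra width generally raises it.

For a cylinder of diameter d filled to depth h, V = πd²h/4. The planned fills are therefore about 3 and 6 cm deep. The larger volume would appear to suppress grazing, although gaining it by widening could give the opposite answer.

To vary volume separately from shape, define r = h/d. Then V = πrd³/4, so

d = (4V/(πr))^(1/3) and h = rd.

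At fixed r, doubling V multiplies both dimensions by 1.26. This preserves proportions, but it has not been shown to equalise clearance, so we measure what happens.

1. Choose at least two ratios, such as 0.37 and 0.56.
2. For 150 mL, use diameters of about 8.0 and 7.0 cm respectively. For 300 mL, use 10.1 and 8.8 cm.
3. Decide what difference in clearance would matter.
4. Run all four setups together, each with six grazed and six grazer-free vessels. Match animal size and density, food, light and mixing.
5. Estimate the volume difference within each ratio, with a confidence interval. Treat it as negligible if the interval excludes differences that matter, and add replicates if it is inconclusive.

Adopt this crossed design, and report the effect of volume at each ratio.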